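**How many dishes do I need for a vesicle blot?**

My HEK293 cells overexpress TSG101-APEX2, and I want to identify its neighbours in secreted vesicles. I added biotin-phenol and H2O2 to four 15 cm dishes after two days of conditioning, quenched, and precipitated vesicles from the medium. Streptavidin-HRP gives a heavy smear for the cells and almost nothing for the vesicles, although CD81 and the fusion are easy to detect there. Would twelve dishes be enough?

More dishes are unlikely to help, because vesicles floating in medium can go essentially unlabelled even with APEX2 inside. Reverse your order. Harvest the medium untreated, spin out debris, concentrate it about tenfold and precipitate as before. Then label the intact pellet itself with biotin-phenol (500 µM, 30 minutes) followed by H2O2 (1 mM, one minute), taking care not to dislodge it. Quench, wash and lyse. Dilution is the proposed culprit, but the evidence is slim, so judge success against a pellet that received no peroxide. Your cell smear cannot establish vesicle labelling.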